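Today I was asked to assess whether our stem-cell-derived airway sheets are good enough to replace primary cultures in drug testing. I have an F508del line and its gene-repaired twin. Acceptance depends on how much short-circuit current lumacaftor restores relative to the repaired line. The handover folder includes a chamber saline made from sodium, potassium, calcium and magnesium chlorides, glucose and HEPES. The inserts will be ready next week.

I see no phosphate in that recipe. Leaving it out can cost over half the drug-rescued current without touching wild-type, so even an isogenic reference won't cancel it. I could end up rejecting a useful model.

I'll make both baths with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, take out 4.9 mM KCl, and set pH 7.4. Apical sodium stays, since the benefit depends on it. My score will be 100 × treated/repaired CFTRinh-172-sensitive current, with vehicle beside it. I don't know whether these sheets share the dependence, so I'll run phosphate-free partners too.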